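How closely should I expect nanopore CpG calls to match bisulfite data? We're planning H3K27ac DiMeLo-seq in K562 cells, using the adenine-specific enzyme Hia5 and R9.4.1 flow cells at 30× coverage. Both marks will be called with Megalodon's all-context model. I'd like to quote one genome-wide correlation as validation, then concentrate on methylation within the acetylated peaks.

Best answer: People often fear that the labelling enzyme will change the true CpG methylation, but yours acts only on adenines.

Look instead at the mismatch between where you validate and where you draw conclusions. You validate mostly on DNA with one modification, then study the small part that has two. If their overlap troubles a caller, an overall score will barely register it, because the easy majority dominates.

Expect a reassuring genome-wide correlation, around 0.9, and poorer agreement inside the peaks. That is where 6mA accumulates, probably shifting the current into patterns that the network doesn't recognise. It isn't known whether you would get too much methylation or too little, but you would be certifying your weakest calls with your strongest.

Although the all-context model reports both marks, its CpG accuracy drops substantially when they occur together. Hidden Markov model callers remain accurate, with or without an explicit treatment of 6mA. Run `nanopolish index` and `nanopolish call-methylation` on aligned Guppy reads, and omit log-likelihood ratios between −1.5 and 1.5 from your fractions. Call 6mA on its own in windows near 50 bp, preferably with nanoHiMe. Report bisulfite correlations and mean signed differences separately for peaks and for everything else.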